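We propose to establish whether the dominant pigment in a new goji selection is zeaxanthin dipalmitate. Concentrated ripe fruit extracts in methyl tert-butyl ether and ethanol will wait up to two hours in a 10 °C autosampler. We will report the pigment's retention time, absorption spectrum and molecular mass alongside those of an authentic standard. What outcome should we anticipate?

I paused over the cooling, since a routine temperature step can quietly deplete one constituent of an otherwise intact sample. This ester is susceptible: its signal can slip by about a tenth per hour at 10 °C, probably as it crystallizes. Quantitative work therefore calls for a 20 °C tray and an antioxidant.

To mislead, though, the loss must affect the answer sought, and this proposal asks about identity. Molecules remaining in solution keep their retention time, spectrum and mass, and two hours will leave plenty of them. The diester normally far exceeds every other pigment in ripe red goji, so expect the main peak to match the standard on all three counts. I recommend running the analysis as written.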